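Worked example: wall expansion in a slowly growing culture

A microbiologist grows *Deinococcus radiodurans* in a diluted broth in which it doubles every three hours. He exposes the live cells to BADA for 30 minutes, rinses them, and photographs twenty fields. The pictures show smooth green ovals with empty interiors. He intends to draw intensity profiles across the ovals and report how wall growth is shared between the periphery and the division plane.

A quick report would assign all growth to the periphery and would also mistake some sister pairs for single cells. BADA leaves the septa of live *D. radiodurans* essentially blank even while they grow. Intensity says nothing about synthesis where the probe is not incorporated.

He should repeat the labeling with 15 µM Nile Red present for the last 15 minutes. Red partitions lacking green will confirm the pattern, which has little supporting evidence and needs checking in his medium.

He should then photograph one aliquot directly after washing and another three hours later, confirming that the culture has doubled. Each time, he needs about 40–50 symmetric, newly separated pairs without fresh ingrowth, across independent cultures. The first images give the lengths of one cell's green wall and red-only septum. The second give the green and red-only lengths around a daughter pair, where the old septum now faces outward. The new septum is excluded.

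If BADA stays where it was incorporated, whichever region lengthens has grown. A Mann–Whitney test compares each length between times.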